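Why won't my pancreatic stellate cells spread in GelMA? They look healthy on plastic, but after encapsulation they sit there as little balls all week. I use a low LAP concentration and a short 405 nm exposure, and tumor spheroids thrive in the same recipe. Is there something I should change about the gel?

Most people would soften the gel or add growth factors, but neither revives a dead cell. Do a live/dead stain. Stellate cells can be killed by a LAP cure that spheroids tolerate. Radicals are the presumed cause, though that remains an inference.

The remedy is to prepare the cells beforehand. While they are still attached, switch them to medium with 5 mM N-acetylcysteine (50 µL of 1 M stock, pH 7, per 10 mL) and incubate for two hours at 37 °C. Remove it with three changes of PBS. You want the protection inside the cells, because antioxidants in the precursor can keep it from setting.

Harvest right away and suspend one million cells/mL in complete medium containing 10% GelMA and 0.1 mg/mL LAP. Watch the units, as that is 0.01% w/v. Begin with 120 seconds at 5.5 mW/cm², then return to normal medium.

Expect fewer deaths and a web of star-shaped cells in about a week. Keep an untreated control, especially for softer gels or longer cultures, where the benefit is not established.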